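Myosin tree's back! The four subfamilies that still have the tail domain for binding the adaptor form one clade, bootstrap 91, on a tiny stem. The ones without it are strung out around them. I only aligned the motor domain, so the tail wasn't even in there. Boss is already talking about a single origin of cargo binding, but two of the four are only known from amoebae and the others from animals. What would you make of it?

I'd treat a single origin as a good hypothesis, but wouldn't claim it from this tree yet. Leaving out the tail helps, but doesn't remove its influence on how the motor evolves. The amoeba and animal split is no obstacle, since myosin classes such as I, II and V predate that divergence. The weak point is the tiny stem, where a small bias can produce high support. If that 91 is ultrafast bootstrap, it is also below the usual threshold of 95.

There are three readings to separate:

- The clade is real. It should survive better models and added taxa, and the tails should be homologous, ideally with matching domain order and intron positions near the junction.
- The four are simply the slowest evolving. Faster subfamilies can be drawn toward the outgroup, leaving the conserved ones together. Having the others strung out around them makes this worth checking first.
- The motors share constraints because they do similar transport jobs. This could group them even if the domain is ancestral and the others lost it separately. Suspect it especially if support comes from a handful of functional sites.

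Start by comparing root-to-tip lengths. Since those depend on the tree, also count unique substitutions at nearly invariant columns, using each subfamily's slowest member. If your four have the fewest, this tree alone can't separate kinship from shared conservation. Then rerun in IQ-TREE with LG+C60+F+G, 1,000 ultrafast bootstraps and 1,000 SH-aLRT replicates, with and without the distant outgroups. Add the slowest members of the subfamilies lacking the domain, plus myosins from choanoflagellates, Capsaspora, chytrids and apusomonads. Use an AU test to see whether trees that break up the four are actually worse.

Look inside the clade too. If the amoebal pair and animal pair are sisters, one ancestral gene could have duplicated separately in each lineage. If each amoebal subfamily has an animal partner, the duplication probably came first. Either way, search the other subfamilies' genomic loci with a tail profile HMM, because gene models often truncate myosins.

If it all holds, ideally backed by shared motor indels or introns, you can say the data support one acquisition of this domain before amoebae and animals diverged. Extending that to cargo binding needs evidence that the tails bind the adaptor in both groups.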